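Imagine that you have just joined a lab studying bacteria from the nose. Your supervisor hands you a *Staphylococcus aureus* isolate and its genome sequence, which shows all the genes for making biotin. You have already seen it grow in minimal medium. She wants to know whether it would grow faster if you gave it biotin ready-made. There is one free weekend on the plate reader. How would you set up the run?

Most of you would dial in 37°C and compare wells with and without biotin. You could easily get identical curves, because an expensive pathway need not be what limits growth. Whether the supplement helps depends on temperature, and at the optimum it may not help at all.

So spend your weekend at 30°C, where biotin can cut the doubling time by roughly a third. Why? Biotin is needed to make fatty acids, and adapting the membrane to cooler conditions may raise demand, though that is unproven.

Strip trace biotin from your medium with streptavidin. Wash the overnight cells once, dilute to OD600 0.0001, and compare no biotin with 4 nM. Shake, read every 15 minutes, and allow about 40 hours so that the slower culture has time to grow. Then fit the exponential stretch of ln(blank-corrected OD) against time. Your doubling time is ln2 over that slope.

Not every lab sees this pattern, so when the reader is free again, check your isolate at 30°C, 37°C and a higher temperature.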